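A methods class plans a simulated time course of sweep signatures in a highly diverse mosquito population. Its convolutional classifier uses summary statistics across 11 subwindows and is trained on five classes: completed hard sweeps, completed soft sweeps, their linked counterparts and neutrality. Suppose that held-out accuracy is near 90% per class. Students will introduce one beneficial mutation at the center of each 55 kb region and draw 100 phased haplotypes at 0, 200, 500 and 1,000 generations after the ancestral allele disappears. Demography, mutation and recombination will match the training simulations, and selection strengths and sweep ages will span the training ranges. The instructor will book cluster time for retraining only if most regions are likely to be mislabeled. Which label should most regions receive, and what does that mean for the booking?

One beneficial mutation, introduced once and carried to fixation, is a completed hard sweep. Before accepting that label, I want to see whether anything between the simulation and the classifier could change it.

High diversity makes me think of soft sweeps, since large mosquito populations can supply the same adaptation repeatedly. But that requires several origins, or an allele already present on several backgrounds when selection starts. Here the students introduce one beneficial copy. Abundant neutral variation adds no origins, and it should make the local loss of diversity easier to see.

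Could the sweep be lost or unfinished, and so fall outside the trained classes? Sampling starts only after the ancestral allele disappears, so even the generation-zero samples are complete.

Recombination during the rise puts the allele onto other flanking haplotypes, and those shoulders can look soft. However, the selected site lies in the middle of the 11 subwindows, each 55/11 = 5 kb wide, and recombination matches training. The classifier has therefore learned hard sweeps with these same shoulders. Central placement also argues against a linked label. Very strong selection might flatten diversity across the whole region, but the strengths stay within those used for training.

Age seems the most serious objection. By 1,000 generations, new mutation and recombination may have eroded haplotype homozygosity, and a classifier trained only on fresh sweeps might call the result soft or neutral. Yet the stated sweep ages span the training range, so that decay is already represented in the roughly 90% held-out accuracy. Matching demography removes the other obvious source of mismatch.

That accuracy is an average, so I would not expect it at every time point, and the oldest or weakest sweeps may fare worse. Still, I see nothing that would turn a minority of errors into a majority across the exercise.

Most regions should be labeled completed hard sweeps. I am highly confident of that, and the instructor should not book cluster time for retraining.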